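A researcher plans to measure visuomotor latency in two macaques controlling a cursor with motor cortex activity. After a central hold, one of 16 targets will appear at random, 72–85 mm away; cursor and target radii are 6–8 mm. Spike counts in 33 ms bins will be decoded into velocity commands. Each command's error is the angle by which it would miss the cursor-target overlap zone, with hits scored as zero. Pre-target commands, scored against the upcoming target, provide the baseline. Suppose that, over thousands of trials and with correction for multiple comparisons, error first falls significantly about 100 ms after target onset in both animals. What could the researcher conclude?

The scoring geometry deserves a quick estimate. Overlap occurs within 12–16 mm of the target centre, which at 72–85 mm gives a half-angle of roughly 8–13°. Commands unrelated to the target therefore have a mean error near 80°, compared with 90° for centre-based scoring. The baseline receives the same reduction, and there is ample room for error to fall.

Cursor movement could widen the zone, but even a 5 mm drift changes its half-angle by only about 1°. Before the target influences the commands, such drift is as likely to lead away from it as towards it, so the average effect is much smaller still. Random target selection likewise prevents anticipation from systematically improving aim.

Timing resolution is the larger limit. A 100 ms latency spans only three bins, and any causal decoder smoothing can delay detection slightly. Thousands of trials should nevertheless reveal a small early improvement.

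The researcher can conclude that, in both animals, decoded motor cortex activity begins directing the cursor towards the target about 100 ms after its appearance, to within roughly one 33 ms bin. This is a physiologically plausible visuomotor latency for this interface, although the earliest neural response may occur somewhat sooner.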